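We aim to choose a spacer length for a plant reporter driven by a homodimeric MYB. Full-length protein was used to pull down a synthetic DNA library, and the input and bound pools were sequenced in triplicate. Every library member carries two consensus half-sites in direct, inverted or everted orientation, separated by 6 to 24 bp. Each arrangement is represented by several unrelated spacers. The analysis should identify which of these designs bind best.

We will count consensus pairs by orientation and gap. Such counts can mislead when half-sites overlap or lie about 0–1 bp apart, because one subunit may then favor bases unlike the monomer motif. Here every design has two specified consensus sites at least 6 bp apart, so there is no need to learn new dimer matrices to compare them.

Reads will be assigned to their designs, and designs with poor input coverage will be excluded. Within each replicate, enrichment will be calculated as a design's fraction of bound reads divided by its fraction of input reads. All designs contain two intended half-sites, which keeps monomer abundance comparable.

We will average log enrichment across spacers for each arrangement and plot it against gap, showing variation among replicates. Arrangements that perform consistently across spacers will be preferred.

The leading designs will be checked for dimer binding by gel shift against a single-site probe before being cloned into the reporter. Our conclusions will apply to the tested range of 6 to 24 bp.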